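A stem cell biologist would naturally assume that cultures bearing heart valve endothelial markers have become stable endothelium. Yet they can slide into a mesenchymal state within days, probably because two factors used to specify them also encourage that change. Reaching a recognisable stage does not guarantee meeting the requirements that follow it.

**Worked case**

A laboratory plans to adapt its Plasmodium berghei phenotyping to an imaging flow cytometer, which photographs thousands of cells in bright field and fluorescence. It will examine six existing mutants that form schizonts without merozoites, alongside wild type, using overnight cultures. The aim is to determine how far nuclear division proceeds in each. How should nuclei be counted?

Automated counting of DNA spots is tempting, but it too certifies an outcome from an earlier stage, and so overlooks whatever fails afterwards. The spots correspond to the valve markers, and completed division to lasting identity. Since Plasmodium chromosomes move apart within a continuous envelope, the instrument would probably credit some mutants with nuclei they lack. The cases differ in one practical respect: restaining later exposes drifting valve cells, whereas a later DNA image still shows no envelope.

Because Hoechst foci may share an undivided nucleus, a second kind of count is needed. Record the instrument's output as foci, and count Giemsa nuclei in 100 schizonts from each of the same cultures. Use bins of 2–5, 6–10 and more than ten for both, first checking that the methods roughly agree on segmented wild type. Describe mutants with many foci but few Giemsa nuclei as consistent with a failed final division, and examine their envelopes before going further.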